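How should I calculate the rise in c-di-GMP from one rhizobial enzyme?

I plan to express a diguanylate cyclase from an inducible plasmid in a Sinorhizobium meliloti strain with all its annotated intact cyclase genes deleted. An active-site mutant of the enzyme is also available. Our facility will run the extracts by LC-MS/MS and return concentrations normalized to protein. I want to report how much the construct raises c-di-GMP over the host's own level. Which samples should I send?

Send four kinds: the deletion strain with empty vector, with active enzyme and with the dead mutant, plus wild type with empty vector.

The mutant looks like a sufficient control, but it may not show the host's own level. In a cultured Shigella flexneri strain lacking its intact cyclases, c-di-GMP stays near wild type with empty vector, yet drops below detection when a dead cyclase is induced. The cause is unknown. Using that low reading as the starting point exaggerates the rise. Results differ between labs, and the drop isn't established in rhizobia, so test your strain as follows.

1. Grow all four with the same medium, selection and inducer, and harvest at the same growth stage.
2. Get the facility's detection limit. Record any nondetect as less than that value, never as zero.
3. Divide active by empty vector for the net fold change you want.
4. Compare dead with empty vector to see what inactive protein does, and active with dead to test dependence on catalysis.
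5. Confirm the pattern with an independent assay, such as a riboswitch reporter.

The wild-type sample shows how much of the normal pool survives the deletions. If some does, pseudogenes that keep a catalytic domain beyond a premature stop are a possible source, although their own catalysis is unproven. You can screen them by expressing each through to its intact ortholog's stop codon, against empty vector and a gene lacking the domain. Then delete the positives and compare each new strain with its immediate parent and wild type.

If your two controls agree at a measurable level, either can be the denominator in that condition. If neither is detectable, give the limit and leave their comparison open, with no exact fold change. If they disagree, publish both and use empty vector as the baseline.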